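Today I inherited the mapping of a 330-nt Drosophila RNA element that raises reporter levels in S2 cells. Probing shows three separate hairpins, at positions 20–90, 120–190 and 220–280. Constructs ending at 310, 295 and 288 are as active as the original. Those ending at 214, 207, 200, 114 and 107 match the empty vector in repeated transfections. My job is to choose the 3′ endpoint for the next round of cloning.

The usual approach is to keep the last construct that works before activity drops, and its flaw is that the drop can be an artifact. When a cut leaves part of an unnecessary hairpin, the remainder may interfere with the core, and activity can return once the rest is gone.

Do my inactive constructs carry such a remainder? The third hairpin starts at 220, so the cuts at 214, 207 and 200 remove all of it, each with a different junction. The cuts at 114 and 107 remove the second hairpin completely as well. No partial hairpin is left in any of them, and activity never returns. The ordinary reading is right, and more 3′ deletions in search of recovery would waste time.

I will use 288, the end of the shortest active construct, supported by its neighbors at 295 and 310. The required sequence ends somewhere between 214 and 288. Next I will trim the 5′ side and confirm that the doubly trimmed fragment works through the same pathway before mutating it.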